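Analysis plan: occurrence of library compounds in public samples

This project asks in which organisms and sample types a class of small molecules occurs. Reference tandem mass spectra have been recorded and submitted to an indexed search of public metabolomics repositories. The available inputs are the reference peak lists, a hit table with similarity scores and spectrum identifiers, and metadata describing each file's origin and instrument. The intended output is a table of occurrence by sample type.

The search score will serve only to nominate candidates. It is calculated on simplified spectra and can stay high when the full spectra disagree. For compounds with a few dominant, shared fragments, direct counting may overstate matches by roughly an order of magnitude, far beyond what visual checks can correct. The effect for this library is unknown and will be measured.

1. **Retrieval.** We will obtain each candidate's source spectrum from a resolver or local file. Inaccessible candidates will be set aside.

2. **Rescoring.** This decisive step will cover the entire hit table. Unfiltered peaks will be paired one-to-one, with a 0.02 Da tolerance at high resolution. For uniformly scaled intensities a and b, cosine = Σ(aᵢbᵢ)/√(Σa² × Σb²). The numerator is restricted to pairs, whereas the denominator spans both whole spectra. We will waive this step only if recomputing a random subset confirms that the tool already scores raw data.

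3. **Acceptance.** The provisional criteria are a raw cosine above 0.7 and a minimum of three paired ions. Borderline mirror plots will guide revisions, and two-ion spectra will receive individual review.

4. **Attrition.** Each query will have its own survival fraction recorded. No global correction will be applied.

5. **Ambiguity.** Queries will be searched against nonputative entries in established libraries under the same criteria. Matches will be classed as identical compounds, equivalent ions, isomers or different structures. The proportion of accepted hits whose query matches an isomer or different structure will be reported as a lower bound on ambiguity. It does not estimate the false discovery rate.

6. **Counting.** Metadata will be linked only at this stage. We will count unique samples, contrast the distributions before and after rescoring, and examine dependence on instrument type.

Noisy or mixed spectra may cause true occurrences to be missed. Accepted matches will remain putative, and those central to the conclusions will be checked against standards analyzed under identical conditions.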